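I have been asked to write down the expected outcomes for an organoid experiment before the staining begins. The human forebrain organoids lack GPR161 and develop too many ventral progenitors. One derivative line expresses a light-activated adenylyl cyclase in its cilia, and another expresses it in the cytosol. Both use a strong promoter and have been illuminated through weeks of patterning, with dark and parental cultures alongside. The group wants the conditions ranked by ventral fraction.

My first question should be which cultures have been making extra cAMP, and for how long. Both lit cyclase lines have done so for weeks. I am tempted to rank the cytosolic one beside the parent, since in zebrafish and cultured cells Hedgehog inhibition appears specific to ciliary cAMP. But prolonged elevation suppresses ventralisation in these organoids from either compartment, as forskolin also does. Perhaps the sustained supply overwhelms the separation between compartments, though that is untested.

So I will rank the parental mutant highest, lit or dark. The dark cyclase lines come level or somewhat lower, depending on leak. Both lit cyclase lines go at the bottom.

I will not predict zero ventral cells or equal potency, because the evidence is too limited. To get the magnitudes, I will stain for NKX2.1 and NKX2.2, take dark minus light for each construct, and put a confidence interval on the difference between those changes. Until specificity is shown at our dose and duration, my table will label lit cytosolic cyclase as a dorsalising treatment.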